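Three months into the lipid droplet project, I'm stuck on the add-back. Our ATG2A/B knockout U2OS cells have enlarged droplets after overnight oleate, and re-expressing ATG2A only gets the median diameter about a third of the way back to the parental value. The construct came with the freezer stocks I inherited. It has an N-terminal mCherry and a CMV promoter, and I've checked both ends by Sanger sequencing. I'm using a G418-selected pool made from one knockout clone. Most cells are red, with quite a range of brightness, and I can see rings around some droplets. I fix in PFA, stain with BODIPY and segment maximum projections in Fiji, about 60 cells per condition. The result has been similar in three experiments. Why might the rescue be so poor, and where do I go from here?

I'd first suspect uneven expression in the pool, since dim cells may rescue poorly and very bright ones may behave abnormally. Plot droplet size against mCherry per cell in your existing images, checking single planes because projections merge neighboring droplets. If one brightness range rescues, sort for it.

If none does, suspect the construct. Sequence the whole plasmid, since end reads miss most of ATG2A and rings only show targeting. The tag could also hinder the ER-binding N terminus, so compare untagged ATG2A.

Next, blot for p62 and LC3, with and without bafilomycin. If autophagy recovers but droplets stay large even with untagged protein, suspect a clonal effect or a need for ATG2B. Try a second knockout clone and add back both paralogs.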